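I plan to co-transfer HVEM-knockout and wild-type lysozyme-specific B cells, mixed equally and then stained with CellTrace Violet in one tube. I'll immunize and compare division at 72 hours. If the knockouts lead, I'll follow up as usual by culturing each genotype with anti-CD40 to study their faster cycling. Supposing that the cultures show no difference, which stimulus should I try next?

Most people would first blame uneven dye loading for the lead in mice, but staining in one tube gives both genotypes the same exposure.

I'd look instead at how "faster" is defined, which is against a comparator living in the same environment and drawing on the same supplies. If a comparator behaves differently from what you assume, it creates effects that seem to belong to the thing measured. In RNA sequencing, scaling all genes by total reads can make unrelated genes appear linked, because they don't all follow that total proportionally. Hunting for their shared regulator would be fruitless.

Your assumption is that wild-type cells divide normally whatever their company. Beside HVEM-deficient cells they divide less, perhaps through losing T cell help, and this can account for most of the gap. You might screen stimulus after stimulus for an acceleration that barely exists.

I would return to the mice and test that baseline. Run knockout:reference and wild-type littermate:reference mixes together, in equally sized groups, with the same reference cells, allotype arrangement, dose and immunization. Plot the highly divided fraction for all four populations. Subtracting one gap from the other won't show who moved, so estimate knockout versus littermate and reference versus reference separately. If the reference cells account for most of the gap across repeat experiments, raise the knockout fraction next, and see whether their suppression deepens.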